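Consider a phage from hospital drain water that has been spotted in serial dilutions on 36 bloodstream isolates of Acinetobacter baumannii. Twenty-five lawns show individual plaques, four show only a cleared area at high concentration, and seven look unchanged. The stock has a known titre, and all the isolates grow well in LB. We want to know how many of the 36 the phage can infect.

A plaque requires both replication and visible spread on agar. Its absence therefore cannot tell us which failed. Clearing may reflect killing without progeny, while optical density can rise normally during phage production. Eleven isolates thus remain undecided.

To separate the two requirements, let replication occur in broth and detect it on one of the 25 plaquing isolates.

Next, distinguish progeny from input. With starting titre P0, cumulative amplification A and k hundredfold transfers, the titre is

P = A × P0/100^k.

Without replication, A is at most 1. A 5 µl spot detects 1/0.005 = 200 PFU/ml. Choosing P0 = 10^4 PFU/ml and k = 2 puts carryover at 1 PFU/ml or less, so consistent detection implies amplification of roughly 200-fold or more.

Hence, shake triplicate cultures at 37°C for three days, transfer daily, and titre each day's filtrate on the plaquing isolate. Phage alone verifies washout, bacteria alone exclude other sources of plaques, and a known host verifies viability. Repeat late or unreplicated positives from stock, then report broth hosts separately from the 25.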